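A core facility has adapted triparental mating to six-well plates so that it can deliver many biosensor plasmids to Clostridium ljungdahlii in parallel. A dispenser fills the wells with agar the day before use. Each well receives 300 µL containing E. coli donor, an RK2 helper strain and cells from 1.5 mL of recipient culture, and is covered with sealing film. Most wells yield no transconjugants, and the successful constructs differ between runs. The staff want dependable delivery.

**1. Which change should come first?**

Dry the agar for days, and let the mating mixture dry completely on it. Age rich, antibiotic-free 1.5% agar for two weeks, or keep it unsealed and inverted at 37 °C for one to two days, then make it anaerobic. Omit the film. Sealing seems protective, but wetter matings give fewer transconjugants, probably because absorbent agar is needed to hold the partners together. A well also has much less surface than a standard dish to take up 300 µL, and a short airing is unlikely to compensate.

**2. How should each mating then be run?**

Use many more cells, since only around two recipients in a million become transconjugants. Harvest about 40 mL of recipient at OD600 0.2–0.3, with 40 mL of donor and 10 mL of helper at 0.2–0.5. Working targets in OD600 × mL are 4.5–12, 2–20 and 5, respectively.

Finish washing the E. coli in anaerobic medium and suspend them in about 100 µL. Add the recipient pellet, resuspended only in its residual liquid, keeping the total near 100 µL. Spread across the agar and incubate anaerobically at 37 °C for 12–20 hours. If wells stay wet, move to full-sized dishes.

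Scrape each mating into 2–3 mL of medium. Embed it in selective medium with 1.5% low-melting agarose at about 37 °C, because surface growth can be poor at first. Colonies should appear in three to seven days. Confirm intact plasmids by recovery into E. coli and digestion.

**3. How can the facility validate this format?**

Evidence for drying is limited to one strain and laboratory, so the gain in wells needs measuring. Distribute one mixture over fresh and dried agar at two volumes, in triplicate, holding cell numbers constant. Calculate transconjugants per recipient and make the best treatment routine. For constructs that still fail, review the replicon, favouring pCB102 over pIM13.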